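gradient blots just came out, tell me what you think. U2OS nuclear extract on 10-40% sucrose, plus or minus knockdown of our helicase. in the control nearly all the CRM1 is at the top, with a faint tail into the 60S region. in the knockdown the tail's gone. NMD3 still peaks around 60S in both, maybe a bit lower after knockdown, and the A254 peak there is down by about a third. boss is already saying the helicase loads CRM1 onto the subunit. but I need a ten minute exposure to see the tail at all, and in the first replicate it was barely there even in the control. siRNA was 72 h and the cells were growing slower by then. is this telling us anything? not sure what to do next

Not much yet, and it doesn't show that the helicase loads CRM1. The tail barely reproduces in the control, and with a third less 60S, a proportional drop could take it below detection. The smaller 60S peak is your better lead, though it could reflect either a biogenesis defect or 72 hours of declining growth.

The assay is also working against you. CRM1 needs RanGTP to hold cargo, and the complex decays during extraction and a long spin, so nearly all of it ending up at the top is expected.

I'd go in this order:

1. Quantify NMD3 relative to the 60S peak area from unsaturated exposures. If they fall together, you may simply have fewer particles. If NMD3 falls further, suspect a step at or before its recruitment.

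2. Sample at 24, 36 and 48 hours, and pick the earliest point with good depletion and normal growth.

3. Check that you can detect binding reliably. Incubate control extract with and without 2 to 5 µM RanQ69L-GTP, keeping magnesium present, then pellet through a sucrose cushion and blot for CRM1. Real binding should rise with Ran and be blocked by preincubation with leptomycin B. If pellet background is high, pull down tagged NMD3 instead.

4. Compare control and knockdown that way in three replicates, measuring CRM1 against NMD3 and a large subunit protein. Include a control dilution series to show you can resolve twofold.

5. Check export in cells by RPL29-GFP and NMD3 localisation, with leptomycin B as a positive control, and run an ITS2 northern. Nucleolar retention with altered 32S or 12S suggests an earlier defect, while nucleoplasmic buildup fits a late maturation or export block.

If CRM1 per NMD3-bound particle drops early, and siRNA-resistant wild-type helicase rescues it but an ATPase-dead version doesn't, your boss has a case, although direct loading would need reconstitution. For now, I'd tell them the knockdown seems to reduce nuclear 60S and the CRM1 question is open.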